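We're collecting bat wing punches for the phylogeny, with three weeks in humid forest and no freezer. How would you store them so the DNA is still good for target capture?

Put each punch straight into about 1 ml of 95 to 100% undenatured ethanol in an O-ring screw-cap tube. Kept shaded and cool, that should be fine for three weeks, and target capture tolerates some fragmentation. Keep the stock bottle tightly closed, and freeze the samples at minus 20 °C or colder once back.

DNA/RNA Shield or salt-saturated DMSO with EDTA is better if flying with ethanol is a problem. Silica gel also works well, but only if kept sealed and dry.

Yield is the likelier limit, so take a 3 mm punch from each wing if permits allow, and store them in separate tubes and bags. Clean tools between bats with bleach, then water and ethanol. Use ethanol-proof labels, and check that each punch is actually submerged, as they cling to lids.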